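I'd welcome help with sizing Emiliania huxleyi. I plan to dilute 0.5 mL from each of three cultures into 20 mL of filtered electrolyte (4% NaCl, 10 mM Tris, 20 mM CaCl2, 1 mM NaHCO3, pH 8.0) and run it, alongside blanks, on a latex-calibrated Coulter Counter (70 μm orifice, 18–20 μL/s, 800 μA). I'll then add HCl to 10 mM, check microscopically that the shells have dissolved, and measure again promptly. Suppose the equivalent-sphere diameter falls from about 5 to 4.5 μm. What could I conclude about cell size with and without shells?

Your diameters correspond to about 65 and 48 μm³, an apparent loss of 27%. However, the counter measures a resistance pulse, which depends on both the electrolyte displaced and the particle's shape. Electrolyte fills the gaps between coccoliths, so the first reading reflects roughly the cell plus solid calcite and will understate the shell's outer diameter.

The latex calibration also assumes that cells stay spherical. Your flow gives about 5 m/s through the orifice, with viscous stresses of very roughly 100 Pa at its entrance. An interlocking shell should resist this, but a naked cell may stretch along the flow and give a smaller pulse at the same volume. How far it stretches in tens of microseconds depends on its stiffness and internal viscosity, which we don't know.

Could that be enough to matter? A sphere has an electrical shape factor of 1.5, compared with about 1.2 for an aligned spheroid twice as long as it is wide. That much stretching would lower the apparent volume by about 20% and the diameter by about 7%, against your observed 10%. Even a length-to-width ratio of 1.3 would lower the apparent volume by roughly 9%. Because this would mainly affect the second measurement, it would not cancel on subtraction, and neither blanks nor replicate cultures would reveal it.

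Since you are already checking dissolution microscopically, measure calibrated images of cells before and after acidification, at the same times as the counter runs. Optical diameters of naked cells above 4.5 μm would indicate that the counter is reading low.

For now, you can conclude that shell removal reduces the latex-equivalent electrical diameter by about 10%. You cannot yet take 5 and 4.5 μm as the true sizes, or infer a 0.25 μm shell or 18 μm³ of calcite. The shelled cells are probably wider than 5 μm, and the naked size needs optical confirmation.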